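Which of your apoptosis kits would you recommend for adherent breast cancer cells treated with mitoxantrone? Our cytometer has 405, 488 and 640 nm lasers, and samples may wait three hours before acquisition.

I'd choose an Annexin V kit with FITC or Alexa Fluor 488, paired with a violet-excited dead cell dye. I don't have a product range of my own, but the major suppliers all sell suitable reagents. Mitoxantrone is excited strongly at 640 nm and emits in the far red, so avoid APC, Alexa Fluor 647 and DRAQ7, and preferably 7-AAD too.

If you can stain just before acquisition, hold the cells on ice in medium, then wash and stain with annexin for 15 minutes at room temperature in calcium-containing binding buffer. Add DAPI at about 0.2 µg/mL and read within an hour.

If staining must precede the wait, use a fixable violet viability dye in PBS, wash, stain with annexin, wash again and fix in 1 to 2% formaldehyde. Keep 2.5 mM calcium present from the annexin step onwards, because binding depends on it. For longer delays, fixed-cell staining for cleaved PARP in the green channel is more forgiving. Avoid relying on caspase-3 kits for MCF-7 cells, which lack that enzyme.

Collect the floating cells, since many apoptotic ones will be there, and detach the rest gently with Accutase to limit false positives. Include vehicle, single stains, a positive control such as 1 µM staurosporine for 4 to 24 hours, and unstained cells at your highest mitoxantrone dose.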